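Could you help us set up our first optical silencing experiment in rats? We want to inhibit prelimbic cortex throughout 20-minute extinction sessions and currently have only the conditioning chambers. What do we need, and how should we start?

I'd start with the soma-targeted chloride channel stGtACR2 and a pilot of four to six rats. It needs little light, which matters because heating is a major problem over 20 minutes. Use an AAV with a CaMKII promoter to favor pyramidal neurons, plus a matching fluorophore-only control.

You'll need a 470 nm LED or 473 nm laser, a rotary joint, armored bilateral patch cords, mating sleeves, and 200 micron, roughly 0.39 NA implants in 2.5 mm ferrules. Add a power meter, safety goggles and a TTL connection to your chambers, and check that the ceilings admit a tether. Try to borrow the stereotaxic rig, anesthesia equipment, microinjector and histology facilities, and apply for animal and biosafety approval now.

Inject about 500 nl per side at 100 nl per minute, starting at a few times 10^12 genomes per ml. Typical adult coordinates are 3.0 mm anterior to bregma, 0.6 mm lateral and 3.8 mm below the skull. Put the fiber tips 0.4 mm above the injections, using a dual cannula or recalculating for a 15 degree angle so that the ferrules fit. Anchor with four screws and adhesive cement, wait four weeks, and habituate to tethering for three days.

Begin at 2 to 3 mW per tip. In the pilot, record units, with a collaborator if necessary, to find the lowest power that suppresses firing for the full 20 minutes, and look for onset spiking and rebound. Brief pulses won't tell you whether inhibition lasts. In mouse VTA GABA neurons, for example, inhibition with eArch3.0 can fade under continuous light while eNpHR3.0 keeps working. That may not hold everywhere, so compare early and late suppression with whichever opsin you use. Reduced Fos is a weaker fallback. Check that expression spares infralimbic cortex, since silencing it can have opposing effects on extinction.

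For the main study, budget roughly 10 to 12 rats per group, illuminate controls identically, and test retrieval without light the next day to separate performance from learning. Cover the connections with black tubing so that light doesn't become a cue, and ramp it off over a few seconds.

If you'll never need inhibition timed to cues, hM4Di or muscimol is cheaper and suits whole sessions well.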